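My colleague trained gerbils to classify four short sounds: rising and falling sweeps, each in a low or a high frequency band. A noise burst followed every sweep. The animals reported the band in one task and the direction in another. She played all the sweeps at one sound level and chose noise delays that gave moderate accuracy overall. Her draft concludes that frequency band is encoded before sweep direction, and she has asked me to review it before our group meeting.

Using one level and tuning overall accuracy is standard, but it does not make the sweeps equally audible. If the noise covers both low sweeps best, gerbils can learn to choose "low" whenever they hear only noise. This raises band accuracy and does nothing for direction.

I recommend measuring detection of each sweep before drawing the conclusion. Train a present/absent response, make half the trials noise alone, and interleave sweeps at delays spanning chance to ceiling. Compute d′ = z(hit rate) − z(false-alarm rate) for every animal, sweep and delay. Look at intermediate delays for weak sweeps sharing a response. Then adjust their individual levels, retest, and repeat both tasks with the matched sounds.

The possible inflation is (c − 0.5)(b − a)/2, where a and b are the probabilities of hearing low and high sweeps, and c is the share of "low" guesses. It should be small beside the claimed effect.

Matching has little direct validation, so she should keep a detection block and examine errors by sweep. Even matched sounds may differ in the features each task needs.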